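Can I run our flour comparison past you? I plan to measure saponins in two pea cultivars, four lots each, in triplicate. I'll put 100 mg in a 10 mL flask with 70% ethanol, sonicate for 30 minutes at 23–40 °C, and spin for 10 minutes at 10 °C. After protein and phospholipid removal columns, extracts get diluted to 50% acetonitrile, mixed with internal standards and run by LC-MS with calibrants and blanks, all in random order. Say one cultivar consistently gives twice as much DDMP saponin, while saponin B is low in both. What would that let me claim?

Let's start with the molecule that could change on us. DDMP saponin can lose its DDMP group to become saponin B, particularly with heat or unfavourable pH, and we are sonicating at up to 40 °C. Could the cultivars start out equal, with one simply degrading more?

We can draw the balance. If both begin with 100 units and one ends with half as much as the other, at least 50 units have gone somewhere. By this route, the lower cultivar would contain at least as much saponin B as remaining DDMP saponin, on a molar basis. But our calibrated saponin B is low in both. That fits the chemistry, since half an hour at these temperatures in 70% ethanol is mild treatment. A little conversion may occur, but far too little to create a twofold gap.

Next we follow the extract through cleanup and into the source. Saponins are amphiphilic, so some could remain in the flour or on the columns, and other extracted compounds could suppress their signal. A shared proportional loss cancels in our ratio. To manufacture the result, one pea flour would need about half the recovery or response of the other, consistently across four lots. With similar matrices, plenty of solvent, identical cleanup and internal standards, that is unlikely. Recovery matters more if we want to quote absolute contents, as does having a suitable DDMP calibrant.

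So we can claim that, across the lots tested, one cultivar's flour contains about twice as much extractable DDMP saponin as the other's, and that DDMP saponin is the predominant of the two measured forms in both. The low saponin B supports this being a real difference between the flours. We should report the ratio with its interval based on four lots per cultivar, and call it a general cultivar trait only as far as those lots represent comparable growing and storage conditions.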